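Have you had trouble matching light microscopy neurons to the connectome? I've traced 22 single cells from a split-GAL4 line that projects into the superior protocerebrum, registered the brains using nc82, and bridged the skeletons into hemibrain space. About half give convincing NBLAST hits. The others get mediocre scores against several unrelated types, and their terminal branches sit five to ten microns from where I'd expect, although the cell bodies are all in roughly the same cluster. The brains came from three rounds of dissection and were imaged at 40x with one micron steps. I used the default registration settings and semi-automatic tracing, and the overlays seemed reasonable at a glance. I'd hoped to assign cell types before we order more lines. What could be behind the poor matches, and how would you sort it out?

My best bet is local registration error. The superior protocerebrum has few strong nc82 landmarks and deforms easily, and five to ten microns is enough to spoil NBLAST scores.

First, sort the scores by brain, sex and dissection round. The hemibrain is female, and males have enlarged regions here that can displace branches. If sex wasn't recorded, compare raw nc82 slices with brains of known sex: males have a thicker arch above the central complex, an expanded ring around the peduncle and a larger junction between them. Check your calls blind on known brains.

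Then inspect the registered nc82 against the template, slice by slice, around the mushroom body lobes, calyx and dorsal surface. If these are displaced too, check voxel sizes, improve the initial affine alignment and rerun the warp to the JRC2018 template of matching sex, adding BigWarp landmarks for stubborn brains. Reuse your existing tracings.

If the nc82 fits, check hemisphere and coverage. The hemibrain mainly covers the fly's right side, so mirror left-sided cells before bridging and trim skeletons to its volume. Confirm that both sets are in microns, since raw hemibrain coordinates use 8 nm voxels, resample to about one micron, and average normalised forward and reverse scores.

Next, compare the poor tracings with the raw stacks for missed branches or jumps between cells. If those hold up, the line may contain several types, since neighbouring cell bodies don't guarantee shared identity. Cluster your 22 cells against each other: a consistent shape recurring across dissection rounds suggests a real second type, or dimorphism if it follows sex.

For remaining cases, search FlyWire (female, both hemispheres) or the male CNS connectome, and compare cell body fibre tracts and major branches. Order lines for the convincing matches now and leave the rest provisional.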